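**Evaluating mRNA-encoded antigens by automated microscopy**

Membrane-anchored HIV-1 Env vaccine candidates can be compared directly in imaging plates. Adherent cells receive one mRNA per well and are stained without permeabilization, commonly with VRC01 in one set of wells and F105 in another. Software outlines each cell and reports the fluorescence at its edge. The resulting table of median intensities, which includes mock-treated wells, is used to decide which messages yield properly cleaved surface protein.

It is tempting to read VRC01 brightness as output and VRC01/F105 as quality. Yet one glycan, at position 197, can spoil both readings by obstructing the CD4 binding site. Cells covered in cleaved trimers then look dark with either antibody, even for an isolate that VRC01 neutralizes. Longer exposures cannot make the ratio a measure of cleavage.

The essential change is to measure output at an unrelated site. Allocate wells to 2G12 and PGT121, which are little affected by cleavage, including both because isolates may lack either target. Give further wells dilution series of the cleavage-dependent antibodies PGT151 and PGT145 and the non-neutralizing antibodies F105, b6 and 39F. Avoid PG9 as a cleavage probe, since uncleaved Env can bind it.

With imaging settings fixed, compute (A − A₀)/(M − M₀) for each probe, where A is its intensity, M is the expression marker's, and the subscript denotes mock wells. Place decision boundaries using known cleaved and uncleaved Envs and a common marker.

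Candidates rich in PGT151 binding and poor in non-neutralizing binding advance, even with dark VRC01 wells. PGT145 strengthens the case but is not required. Bright non-neutralizing staining disqualifies a candidate, while expressed protein that binds neither group is indeterminate.

Advancing and indeterminate candidates face two further tests. First, a matched cleavage-defective construct should show equal expression and greater non-neutralizing binding, if only moderately so. Second, plasma membrane Env captured with a cleavage-independent antibody that recognizes it should blot predominantly as gp120, with an uncleaved sample marking gp160. Release of gp120 by soluble CD4 is merely suggestive.

Where a confirmed candidate bears the glycan and stains weakly with VRC01, substituting aspartate for asparagine 197 may recover binding. Accept the variant only if quaternary epitopes persist and 17b remains low.

Experience with this approach is confined to closely related Envs, so check imaging calls against blots. Neither soluble-protein behavior nor vaccine performance follows from them.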